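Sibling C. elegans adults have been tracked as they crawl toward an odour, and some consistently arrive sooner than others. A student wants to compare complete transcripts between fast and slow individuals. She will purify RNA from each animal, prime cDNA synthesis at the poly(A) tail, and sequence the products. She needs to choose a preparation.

Each read extends from the tail no farther than the first break. Breaks shorten molecules while conserving their mass, so yield cannot reveal them. They probably accumulate whenever released nucleases remain active, as during slow detergent and proteinase K digestion, and later shearing or purification cannot rejoin them.

It follows that opening the cuticle and inactivating nucleases should coincide. Bead-mill each undigested worm immediately in guanidine-based RLT with 1% beta-mercaptoethanol, then column-purify. Expect similar yield and essentially intact RNA. That expectation rests on pooled worms, so confirm it by electrophoresis on pools and check each individual's cDNA lengths.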